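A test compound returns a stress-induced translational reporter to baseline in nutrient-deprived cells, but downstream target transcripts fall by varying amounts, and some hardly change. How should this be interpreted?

Most likely the compound inhibits the translational arm, perhaps incompletely, and the transcripts differ in how much they depend on it. Assuming this is an ATF4 reporter, that pattern is expected, because starvation also acts through mTORC1, MAP kinases and other transcription factors. I would consider these explanations in order.

1. The resistant genes have other inputs. Compare the compound with ATF4 knockout or knockdown. If the same transcripts persist, the compound is doing all that ATF4 inhibition can.
2. Some ATF4 remains. A reporter with a narrow window can read baseline while enough protein survives to drive sensitive promoters. Check its fold induction, blot endogenous ATF4 at the same time point, even if the two agree under ER stress, and extend the dose range.
3. The transcripts decay at different rates, which matters most if you added compound after starvation began. Add it from the start and measure pre-mRNA with intronic primers.
4. The reporter overstates inhibition. Luciferase inhibition, reduced general translation or toxicity can all lower the signal, so check a control reporter lacking the upstream open reading frames, puromycin incorporation and viability.

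The most informative next experiment compares vehicle, compound and 200 nM ISRIB in control and ATF4-depleted cells at four and eight hours. Blot these too, since under cysteine/methionine starvation even ISRIB can fully block the reporter while only partly lowering ATF4. Other starvations may differ. Calculate inhibition from each gene's induced rise over fed cells, using stable reference genes, since a barely induced transcript has little room to fall.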